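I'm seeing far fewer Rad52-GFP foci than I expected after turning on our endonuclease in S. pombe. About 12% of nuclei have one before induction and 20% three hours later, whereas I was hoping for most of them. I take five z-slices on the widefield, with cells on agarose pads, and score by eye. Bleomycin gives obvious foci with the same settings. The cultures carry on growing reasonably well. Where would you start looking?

I'd start with whether the enzyme has cut by three hours. Your 12% background is normal, bleomycin shows the reporter works, and continued growth suggests that few cells have a persistent break.

Slow or uneven induction is likeliest. If you're using nmt1, expression takes roughly 14 to 20 hours after thiamine removal, so wash three times in thiamine-free EMM and sample at 16, 20 and 24 hours, keeping cells in log phase. With a fast promoter such as urg1, check the protein by western and maintain selection for any plasmid.

Next, the site may have mutated during leaky expression. Sequence it and restart from a fresh, repressed isolate. Alternatively, breaks may be repaired quickly from an uncut sister or donor, leaving few foci at any moment.

The quickest test is qPCR across the site, normalised to an uncut locus, before and during induction. Look for elongated cells too, since a persistent break causes checkpoint arrest. Little signal loss and normal lengths mean poor cutting or fast repair. To separate those, use rad51Δ, which should be much sicker on induction if it's repair.

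If cutting is strong, you may be missing single foci dimmer than bleomycin's. Cover the whole nucleus at 0.3 to 0.4 µm steps and score 200 nuclei blind. If your site lies beyond the last essential gene on a chromosome arm, try an internal one such as lys1, since cells may shed the tip, gain a new end by recombination and grow on with little arrest. If induction stays poor, switch to an integrated, urg1-driven enzyme.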